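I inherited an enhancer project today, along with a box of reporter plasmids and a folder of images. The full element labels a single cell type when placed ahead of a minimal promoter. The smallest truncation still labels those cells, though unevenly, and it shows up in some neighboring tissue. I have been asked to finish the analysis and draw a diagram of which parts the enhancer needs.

My diagram is supposed to describe the intact element, but the truncation only tells me what the middle does alone. Its spread into other tissue suggests broad activity that happens to include the target. If I kept the original length and changed the ends, the same middle might give no signal at all, because its junctions and spacing would differ. I cannot shade the ends as dispensable yet.

I will take the shortest specific fragment as my reference. The essential job is to alter each end alone and both together, once by deletion and once by equal-length substitution, with separate scores for target and other cells.

If only the substitutions go dark, I will be tempted to blame a new repressor site, but silence from two nonoverlapping changes would make that less likely. I would check a second filler, intermediate native lengths and several independent marker-positive lines beside the reference.

Afterward I can reverse, split and block-mutate the core, then move informative mutations back into the reference. Each label on my diagram will name the context tested.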